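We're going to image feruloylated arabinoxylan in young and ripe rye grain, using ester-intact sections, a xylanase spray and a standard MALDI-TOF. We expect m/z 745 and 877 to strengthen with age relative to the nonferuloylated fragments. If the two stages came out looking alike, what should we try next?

I'd first question the use of one property to recognise a faint target. Anything sharing that property adds signal, and low values suffer most. Tagged SOD1 enzyme, for example, can run so near a mouse cell's own SOD1 on activity gels that it borrows the activity, probably flattering weak variants most.

Your borrowed signal could come from acetylated fragments. In young wheat these are so plentiful that the M+2 isotopes of 743 and 875 mask both your ions. If rye is similar, inflated young values could conceal a real rise.

Inspect the young spectra for peaks spaced 42 Da apart. If you find them, redigest fresh sections of both stages with xylanase plus acetylxylan esterase, checked to spare ferulate. Increase the esterase until 743 and 875 disappear, and compare the ratios using what survives at 745 and 877.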